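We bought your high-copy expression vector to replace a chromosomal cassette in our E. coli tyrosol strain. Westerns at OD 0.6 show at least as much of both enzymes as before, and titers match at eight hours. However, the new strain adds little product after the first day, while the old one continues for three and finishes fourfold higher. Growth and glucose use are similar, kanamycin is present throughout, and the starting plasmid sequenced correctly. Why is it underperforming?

The likeliest cause is that enzyme levels fall after growth stops, which a Western at OD 0.6 would miss. The vector's promoter may be less active in stationary phase than your cassette's, or overexpressed enzymes may aggregate. Plasmid loss or mutation is also possible despite kanamycin.

Blot soluble and insoluble fractions from both strains at 8, 24 and 48 hours. At 48 hours, also plate with and without kanamycin and sequence the recovered plasmid.

If the enzymes disappear but the plasmid is intact, use your original promoter or a stationary-phase one. If they become insoluble, try 25 °C or weaker expression. If the plasmid is lost or altered, move to a low-copy backbone. Should everything look normal, the chromosomal cassette remains your best option, with a second copy if needed.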